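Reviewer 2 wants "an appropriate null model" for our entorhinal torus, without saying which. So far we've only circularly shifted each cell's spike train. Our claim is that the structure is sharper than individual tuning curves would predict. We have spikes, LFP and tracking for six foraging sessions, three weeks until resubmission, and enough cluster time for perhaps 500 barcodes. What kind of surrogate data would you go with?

I'd simulate independent Poisson spikes from each cell's own rate map along the real trajectory. This preserves tuning, firing rate and coverage while removing any further coordination, which is what your claim needs. Circular shifts destroy the spatial alignment between cells, so they only test whether there is structure at all. Expect the new surrogates to form a torus too.

Analyse data and surrogates using both the most active time points and equally many random ones, say 15,000. High activity tends to favour recordings and random sampling plain Poisson surrogates, so either rule alone could decide your result. Probably the most active vectors mark reliable oscillation peaks in recordings but chance spikes in surrogates.

I'd add a second, stricter null that includes theta phase from your LFP, speed, head direction and spike history, using a Poisson GLM per cell. Beating the first null shows that position tuning is insufficient, while beating the second points towards coordination between cells. If fitting drags on, just multiply all rates by one shared, rectified sum of cosines at your spike spectra's peaks (typically near 4 and 8 Hz), normalised to a mean of one. Check that this null responds to selection as your recordings do.

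Twenty surrogates per null per session, under both rules, costs 480 barcodes and allows one-sided p-values down to 1/21. Choose one statistic beforehand, such as the gap between the second and third longest H1 bars, and rerun the whole pipeline, including PCA, on each surrogate. Combine evidence across sessions, allowing for any that share an animal.

Before launching, choose map smoothing by cross-validation and check that surrogate grid scores and field widths match the real ones. Oversmoothing or grid drift blurs the null and falsely favours your claim. If only the first null is beaten, claim sharpness beyond position tuning alone. If the ranking reverses between rules, report that and limit your claim accordingly.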